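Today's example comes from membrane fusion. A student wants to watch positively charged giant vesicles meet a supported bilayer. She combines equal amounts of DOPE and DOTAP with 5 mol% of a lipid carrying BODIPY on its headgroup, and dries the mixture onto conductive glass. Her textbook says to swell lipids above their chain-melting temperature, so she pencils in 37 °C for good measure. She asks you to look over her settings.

Tell her to change 37 to 3. The textbook rule ensures fluid chains, but a film can be perfectly fluid and still lack separate sheets that can lift off. Her two main lipids would remain lamellar at either temperature. Add that much aromatic label, however, and bridges between bilayers can appear by room temperature. At body temperature they are plentiful, along with inverted micellar structures. Near 4 °C, the full mixture is lamellar.

Some of you will want to blame DOTAP's charge and prescribe plasma cleaning, more voltage and a higher frequency. Without cooling, that buys her a few floating multivesicular clumps.

She should use plasma-cleaned slides, add 150 mM sucrose, and electroform for three hours with the chamber between 2 and 4 °C, increasing the amplitude beyond her DOPC setting from run to run. The finished vesicles can then settle in matched glucose and be used at room temperature.

We infer this mechanism, while the remedy itself is empirical. Whenever you pick a swelling temperature, ask what phase the entire mixture adopts, label included.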